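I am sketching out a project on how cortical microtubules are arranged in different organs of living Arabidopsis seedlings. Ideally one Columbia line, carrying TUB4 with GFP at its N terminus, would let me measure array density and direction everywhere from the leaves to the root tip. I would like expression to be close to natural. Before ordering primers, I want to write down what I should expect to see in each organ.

Most people would start with the unaltered gene behind its own promoter, and that is my instinct too. If I do that, I should expect cortical filaments in the shoot and a cytosolic wash in the root. Screening more transformants won't rescue it, as the pattern repeats in independent lines. My organ comparison would then mistake a difference in labelling for a difference in microtubule density.

With Thr166 changed to alanine, the forecast is much better. I should get strongly labelled root arrays, perhaps with some background, and stronger shoot labelling as well. It needs to be alanine, since T166D doesn't help.

So I need full-length TUB4 cDNA carrying T166A, in pGWB6, with the 1535 bp upstream of the TUB4 start codon replacing 35S. Leaving 35S in could cost me seedling growth and survival.

I expect normal-looking plants, though I'll still measure root elongation and twisting against untransformed ones and cross-check dynamics with another marker. The wild-type fusion can serve as my side-by-side imaging control. I'm adding the T166A primers to the order.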